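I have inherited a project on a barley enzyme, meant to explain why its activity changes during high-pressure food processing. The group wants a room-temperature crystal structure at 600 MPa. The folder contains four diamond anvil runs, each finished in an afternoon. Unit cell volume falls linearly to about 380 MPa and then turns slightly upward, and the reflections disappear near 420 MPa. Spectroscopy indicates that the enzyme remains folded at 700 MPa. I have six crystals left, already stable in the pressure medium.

The upturn in volume just before the spots vanish catches my eye, because it suggests a conformational transition. An afternoon's compression may leave neighboring molecules in different states, whereas switching together takes the lattice much longer. Another such run would probably waste a crystal, and I cannot assume that order would return at 600 MPa.

I will therefore put the long wait ahead of the trouble. Two-thirds of 420 MPa is 280 MPa, comfortably on the straight part of the plot, and a fresh crystal will stay there for 12–16 hours. Fainter spots at that stage will not make me throw it away. Next morning I will measure the pressure again and go up to 600 MPa, trying 50 MPa every 5–10 minutes, although that pace is a guess. Collection can start when pressure and cell dimensions stop drifting.

This tactic has little support beyond one protein, so I must see whether my rested crystal actually diffracts above 420 MPa. If it does not, the next gets a longer rest or a different resting pressure.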